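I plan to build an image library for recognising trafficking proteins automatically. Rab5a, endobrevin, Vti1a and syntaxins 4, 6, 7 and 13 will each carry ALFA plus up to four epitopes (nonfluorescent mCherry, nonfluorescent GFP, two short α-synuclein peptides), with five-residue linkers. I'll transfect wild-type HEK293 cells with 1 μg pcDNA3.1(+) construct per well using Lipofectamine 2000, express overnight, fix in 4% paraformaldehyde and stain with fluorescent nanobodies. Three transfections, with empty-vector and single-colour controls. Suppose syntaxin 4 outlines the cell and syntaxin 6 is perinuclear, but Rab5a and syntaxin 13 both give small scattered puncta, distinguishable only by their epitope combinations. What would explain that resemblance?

Recognising a protein from its image relies on its occupying a compartment with a distinctive shape or position. That holds for syntaxin 4 at the plasma membrane and syntaxin 6 at the trans-Golgi network. Rab5a, however, sits on early endosomes, and syntaxin 13 cycles through early and recycling endosomes. These overlapping compartments are mostly near the resolution limit, so both normally appear as scattered dots.

You might wonder whether an overexpressed barcode, reaching roughly 60 kDa, disrupts trafficking and creates the resemblance. Fluorescent protein fusions of Rabs and syntaxins generally target properly, provided Rab prenylation and the syntaxin membrane anchor are left intact. To explain your images, the disruption would have to drive both proteins into similar abnormal structures. Failed Rab5a targeting would more likely give diffuse cytosolic staining, excess Rab5 activity would enlarge endosomes, and failed syntaxin export would give a reticular pattern. Small puncta, alongside correctly placed syntaxins 4 and 6, suggest none of these. Subtle changes in recycling rates remain possible, but they aren't needed to explain what you see.

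The likeliest explanation is that Rab5a and syntaxin 13 are both where they belong, on overlapping endosomal populations that look alike. Keep the epitope combinations as your ground-truth labels, and expect a classifier using morphology alone to confuse this pair more often than it confuses syntaxins 4 and 6.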